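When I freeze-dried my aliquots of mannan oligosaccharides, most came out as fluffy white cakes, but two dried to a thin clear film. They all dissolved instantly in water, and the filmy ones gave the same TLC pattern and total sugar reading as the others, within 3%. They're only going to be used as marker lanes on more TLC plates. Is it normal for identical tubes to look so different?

Yes, that's normal for small sugars. The two filmy aliquots probably thawed slightly or warmed enough during drying for the porous cake to collapse into a clear glass, which can happen just from their position in the dryer. Your TLC and sugar readings show that the material is fine, so use them as markers like the rest. Keep all the tubes tightly capped and dry, since both forms take up moisture.

If you'd like matching cakes next time, freeze the tubes thoroughly on dry ice or at -80 °C and get them under vacuum before they can soften.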